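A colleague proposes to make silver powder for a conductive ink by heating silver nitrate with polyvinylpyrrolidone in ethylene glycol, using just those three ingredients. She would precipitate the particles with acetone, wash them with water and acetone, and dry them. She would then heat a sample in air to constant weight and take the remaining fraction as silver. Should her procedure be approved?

The final weight comes from whatever cannot burn or evaporate. When silver with this coating and workup is reduced with sodium borohydride, that includes sodium borate, which survives the washes and inflates the apparent silver content. Her reductant, however, is ethylene glycol, and none of her ingredients contains boron. Borate cannot form, while the glycol and polymer leave on heating in air. Approve the procedure as written. She should divide the residue mass by the starting mass and formulate the ink with that silver fraction.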